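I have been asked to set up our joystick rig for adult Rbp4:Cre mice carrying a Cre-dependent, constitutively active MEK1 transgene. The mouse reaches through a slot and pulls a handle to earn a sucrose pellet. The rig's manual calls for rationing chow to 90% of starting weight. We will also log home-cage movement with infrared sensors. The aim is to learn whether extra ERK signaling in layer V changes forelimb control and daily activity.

I can't follow that feeding schedule. Rbp4:Cre also recombines in liver, and active MEK1 enlarges it. These mice can sicken and die on mild rationing, whatever the apparatus, while liver mass could hide wasting on the scale.

First I'll check hepatic recombination and liver-to-body weight ratios in a few mutants and littermates. After a week of pellets at home, two habituation days and two shaping days, training will be one 5-minute session daily. Both genotypes will lose chow for just 2-4 hours beforehand and otherwise eat freely.

I don't know whether that motivates joystick pulling, so I'll pilot two hours, going longer only if healthy mice barely try. I'll score successes per attempt and confirm that controls improve. Since the deaths remain unexplained, I'll inspect body condition daily, stop fasting and call the veterinarian for any illness, and necropsy any mouse that dies.

Low sensor counts could reflect liver disease. I'll report them as reduced spontaneous activity and add a rotarod comparison. Blaming layer V would take a brain-restricted manipulation.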